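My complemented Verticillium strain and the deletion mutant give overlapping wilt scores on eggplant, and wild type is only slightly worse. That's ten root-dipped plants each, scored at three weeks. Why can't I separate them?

Most likely the assay can't resolve the difference yet. With wild type only slightly worse than the mutant, there is little gap for complementation to restore, and ten plants scored once will easily miss it. Look first at your wild-type plants: mild symptoms suggest too little disease, whereas severe wilt in every group suggests too much, or a gene that hardly matters.

1. Disease may be too weak or scored too early. Keep scoring to five weeks if you still have the plants. Next time, use a susceptible cultivar at the two-leaf stage, dip equally trimmed roots for ten minutes in fresh conidia at one to ten million per ml, and hold at 22 to 25°C, since heat suppresses wilt. If everything collapsed instead, lower the dose tenfold.

2. Plant variation may be swamping the effect. Use 20 to 25 size-matched plants per strain plus water-dipped controls, randomised in blocks with separate saucers. Score blind twice weekly from day ten, and compare area under the disease progress curve across three runs. Height and shoot weight relative to the controls often separate strains better than wilt scores.

3. The gene may contribute little on eggplant. If a larger trial with good wild-type disease still shows a tiny gap, report that effect with its confidence interval. A second independent deletion would strengthen the conclusion.

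4. Complementation may have failed, as ectopic copies can express poorly. Check the transcript by RT-qPCR and whether any plate phenotype is rescued, and test two or three independent transformants. If expression is good but a reproducible defect persists, suspect a second mutation in the deletion strain.

Before discarding these plants, cut the stems at a fixed height, score vascular browning, and plate surface-sterilised slices. Freeze a piece for fungal qPCR normalised to a plant gene, because colonisation can differ even when wilting doesn't. Then run a small wild-type pilot at three tenfold doses, and use the lowest that reliably wilts nearly every plant.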